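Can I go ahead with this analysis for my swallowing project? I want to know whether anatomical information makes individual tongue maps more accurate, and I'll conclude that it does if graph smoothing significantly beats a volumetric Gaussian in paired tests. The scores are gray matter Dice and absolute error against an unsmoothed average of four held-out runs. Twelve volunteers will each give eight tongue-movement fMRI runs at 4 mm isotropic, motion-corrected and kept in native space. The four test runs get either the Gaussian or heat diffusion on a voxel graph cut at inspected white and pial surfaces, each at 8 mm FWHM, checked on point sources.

An 8 mm FWHM corresponds to a standard deviation of 3.4 mm, or 0.85 voxel. In three dimensions, that Gaussian leaves about 10% of the weight on the central voxel and averages the equivalent of roughly 27 independent voxels. Cortex is only 2 to 4 mm thick, so a graph cut at its surfaces is approximately a sheet one voxel deep. The same width on a sheet leaves about 22% at the centre and averages roughly nine voxels, possibly fewer where connections break. Matching widths on point sources therefore leaves the amount of smoothing unequal by around threefold.

That difference matters because the reference is unsmoothed. Holding out runs prevents shared random noise, and native space avoids template blurring, but the reference retains every reproducible sharp feature, including peaks, veins and task-locked movement artefacts. Tongue activation is generally strong. If an 8 mm Gaussian halves a narrow peak, the resulting error can exceed the noise it removes from a four-run average. Thresholded extent, and hence Dice, also changes with smoothing strength. The graph could thus win simply by altering the data less, and a narrower Gaussian, or no smoothing, might do better still without any anatomy.

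Scoring only gray matter does not remove this possibility, since the smoothing has already happened. Inspected surfaces make gross segmentation errors unlikely, and twelve paired volunteers can reveal a consistent difference. However, a difference caused by smoothing strength would be just as consistent as one caused by anatomy, so significance cannot separate them.

The acquisition can go ahead, but the decision rule should change. Run both methods over a range of widths, from zero to somewhat beyond 8 mm, choosing each method's best width on the other eleven volunteers before scoring the remaining one. This needs no extra scanning. If the tuned graph beats both the tuned Gaussian and the unsmoothed map, conclude that anatomical information improves agreement with independent runs. If its advantage disappears, the 8 mm result does not establish an anatomical benefit.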